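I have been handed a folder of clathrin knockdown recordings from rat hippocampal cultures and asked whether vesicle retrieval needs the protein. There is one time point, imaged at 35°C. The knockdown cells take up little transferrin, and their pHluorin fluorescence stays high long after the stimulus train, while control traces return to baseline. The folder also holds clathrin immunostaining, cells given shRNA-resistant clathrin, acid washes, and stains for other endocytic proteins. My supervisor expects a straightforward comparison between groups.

My first thought is whether one time point is enough. It would not be if retrieval looked normal and we wanted to claim independence. Transferrin uptake is largely gone with about a quarter of clathrin left, whereas retrieval can carry on until nearer an eighth. In that situation I would need deeper depletion and a plot of each process against residual protein.

Here, though, the knockdown traces stay high. Retrieval itself has failed, so leftover clathrin is not hiding an effect. I can do the ordinary comparison.

First, I will document the knockdown by dividing background-subtracted somatic staining in transfected cells by that in untransfected neighbors. I will report transferrin uptake relative to control beside it.

Second, I will normalize each trace as (F − baseline)/(peak − baseline), since depleted cells may give smaller responses. I will fit the initial decay in percent per second, because a time constant means little for an almost flat trace. Then I will compare groups, treating independent cultures as replicates.

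Third, I will examine the acid washes. If external acid quenches the lingering signal, the reporter is still exposed to the bath and is not sitting in compartments that acidify slowly.

Fourth, I will check that resistant clathrin restores the decay and that the other endocytic proteins are unchanged. Other labs have had mixed results with clathrin depletion, so these controls are my check that the effect is real in our preparation.

If they pass, I will write that normal retrieval after these trains requires clathrin in these cultures at 35°C. I will note that rescue cannot exclude every indirect effect of prolonged depletion, and that this imaging neither resolves ultrafast endocytosis nor identifies the failing step. I do not need to request more time points to answer the question.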